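It is easy to conclude that simulated grid cells, which model the brain's position-coding neurons, lack the doughnut-shaped activity pattern of real ones. Yet the verdict depends on sampling. Choosing the busiest moments favours recordings, probably because it collects noise from simple simulations, while random sampling favours those simulations. Identical treatment can thus handicap one contestant.

**Worked case**

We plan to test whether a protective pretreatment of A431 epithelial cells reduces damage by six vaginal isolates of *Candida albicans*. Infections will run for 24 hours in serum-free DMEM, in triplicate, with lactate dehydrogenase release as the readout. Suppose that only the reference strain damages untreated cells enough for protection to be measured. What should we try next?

Several unlike strains are being judged under one setting, so weak performance may reflect a poor fit to it. The medium acts as the sampling rule did, favouring a reference that makes tissue-damaging hyphae unusually easily. Dropping the isolates as harmless would cost the experiment its clinical relevance. The grid-cell analyst must report both rules, because each favours one side, but here one medium can serve nearly all the strains.

Most vaginal isolates filament poorly in serum-free DMEM, so try serum-free, phenol red-free RPMI-1640 next. Avoid adding serum, which raises the enzyme background and makes even poor filament formers produce hyphal clumps. After overnight serum starvation in RPMI, infect with one yeast per 100 epithelial cells for 24 hours. Confirm hyphae and reproducible damage in untreated cells, and then test the pretreatment.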